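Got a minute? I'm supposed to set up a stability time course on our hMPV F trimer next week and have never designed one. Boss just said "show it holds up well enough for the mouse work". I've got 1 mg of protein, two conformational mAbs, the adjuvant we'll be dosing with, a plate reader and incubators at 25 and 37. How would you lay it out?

I'd run a two-week time course on the protein alone, plus a three-day test in adjuvant, and read both by ELISA. That shows whether it survives handling and dosing day, assuming you keep frozen stock and mix doses fresh, and how it fares at body temperature.

1. Reserve what the mice need first. This study takes about 300 µg, including ELISA setup.
2. Check what your mAbs recognise. Ideally one is prefusion-specific, since many conformational antibodies also bind postfusion F.
3. Work up the ELISA this week. Coat one mAb at 2 µg/mL, add threefold antigen dilutions from about 3 µg/mL, and detect with the other, biotinylated. If they compete, capture with each separately and detect the tag. Avoid coating F directly, which can distort it.
4. Make 5 µg aliquots at stock concentration in tightly capped low-bind tubes, and freeze them at −80°C. Move duplicates to the fridge, 25°C and 37°C at 14, 7, 3 and 1 days before the assay, so that everything finishes together. Keep several frozen as references.
5. On the last day, test protein mixed with adjuvant at the dosing concentration and held for 0, 4 and 24 hours at 4°C and 25°C. Add 4, 24 and 72 hours at 37°C, because stability in buffer may not carry over. Carbomer-lecithin adjuvant can destroy HIV Env trimers within days at that temperature, though F may behave differently. Compare with the fresh mix, since adjuvant can affect the ELISA. Alum binds the antigen, so in that case incubate the blocked suspension with each mAb, wash by spinning, and detect the bound antibody.
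6. Include adjuvant alone and a sample heated at 95°C for ten minutes, to prove the assay can see damage. Run duplicate wells with a reference curve on every plate, and calculate relative binding from the EC50 shift.

Agree the pass mark with your boss beforehand. Keeping at least 70 to 80% of reference binding after a week in the fridge and four hours in adjuvant at 25°C is reasonable. If binding falls in adjuvant, mix immediately before injecting. Loss at 37°C wouldn't rule out the mouse work, but if it is rapid and only in adjuvant, discuss trying another.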